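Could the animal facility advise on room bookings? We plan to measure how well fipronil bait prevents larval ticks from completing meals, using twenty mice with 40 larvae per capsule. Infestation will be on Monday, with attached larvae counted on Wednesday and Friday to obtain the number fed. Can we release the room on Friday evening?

That schedule depends on deducing departures from what stays behind, and unseen arrivals or delayed exits can spoil the deduction. Metabolite screens have a similar weakness: an active compound can decline within cells, possibly through export, so the medium needs examining too.

Your fed larvae will leave the capsule, but dead ones will stay and newly visible ones will top up the count. Microscopy also misses many feeders. Subtraction will tend to overstate efficacy, perhaps suggesting complete control.

Please measure recovered replete larvae per mouse instead. Book twenty individual cages over water moats, with searches twice daily from Monday, and keep the room past Friday in case feeding continues. Reserve about eight weeks of incubator space as well, so that you can compare molted nymphs per treated and control host.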